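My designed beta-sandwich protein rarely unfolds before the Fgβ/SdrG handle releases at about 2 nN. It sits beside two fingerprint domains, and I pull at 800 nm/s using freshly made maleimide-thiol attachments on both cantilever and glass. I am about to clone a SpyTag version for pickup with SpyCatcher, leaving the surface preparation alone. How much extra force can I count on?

Count on none, and prepare to lose some. Your best pulls probably rely on anchors strengthened during earlier cycles, as tension drives hydrolysis of their succinimide rings. A SpyCatcher tether gets just one pull, on weaker, unopened rings.

Stay with Fgβ/SdrG for maximum reach. If you do switch, try opening the rings at both ends with mildly alkaline buffer after coupling, and confirm that your protein tolerates it. Neither the explanation nor the remedy is firmly established here, so compare treated and untreated samples of the new construct at matching loading rates.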